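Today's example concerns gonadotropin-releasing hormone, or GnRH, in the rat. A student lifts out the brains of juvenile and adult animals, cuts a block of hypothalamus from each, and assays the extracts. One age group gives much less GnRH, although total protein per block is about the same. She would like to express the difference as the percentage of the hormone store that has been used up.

Before she divides anything, ask where the hormone sits. Much of it is in the median eminence, which tears away easily. If that happens more at one age, GnRH falls while total protein barely moves. In crab pericardial organs, this kind of loss can mimic about 95% depletion. A recovery control must share the target's location. She should therefore inspect each block before extraction, keep only those with an intact median eminence, and report exclusions by age. Without that check, she can report amounts recovered and possible tissue loss, but no percentage.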